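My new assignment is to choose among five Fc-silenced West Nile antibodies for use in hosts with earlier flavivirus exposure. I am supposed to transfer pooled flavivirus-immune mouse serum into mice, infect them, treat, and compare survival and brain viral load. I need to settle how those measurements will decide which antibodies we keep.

One pool might mislead me. In dengue-2-infected mice lacking interferon receptors, some Fc-silenced antibodies protect against a human serum despite failing against one mouse serum. For West Nile, I need to check.

I will titrate our pool and three human sera on K562 cells. If they enhance infection, I will measure each candidate's suppression at every peak and threefold either side, beside strong and nonbinding controls, and rank on that plus neutralization. After mouse confirmation with both serum types, I will advance consistent protectors and store split performers as reserves.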